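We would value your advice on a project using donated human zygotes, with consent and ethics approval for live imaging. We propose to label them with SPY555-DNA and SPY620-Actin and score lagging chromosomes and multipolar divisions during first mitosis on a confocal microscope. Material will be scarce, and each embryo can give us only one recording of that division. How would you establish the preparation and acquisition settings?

First establish whether intact embryos show individual chromosomes at a gentle light dose, since dim labeling could hide errors. Mouse zygotes reportedly become much brighter with these dyes when acid Tyrode's is used to remove the zona pellucida beforehand. You cannot assume either that benefit or normal development after stripping in human embryos.

If signal falls short, and your approval covers it, pilot removal. Assign siblings, where available, to remain intact or receive brief Tyrode's exposure and a prompt rinse. Stain them in parallel. The mouse conditions, DNA dye at 1:1,000 and actin dye at 1:2,000 for 1.5 hours, are a starting point.

Measure each channel above background at the same cell-cycle stage, with one unsaturated exposure set on the brighter group. Follow mitotic timing and cleavage, including unstained intact and stripped controls as material permits, because errors caused by preparation would contaminate your outcome.

Commit to removal only if it clearly supplies the missing signal without worsening division, and then calibrate on zona-free embryos. If the pilot is inconclusive, keep the zona.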